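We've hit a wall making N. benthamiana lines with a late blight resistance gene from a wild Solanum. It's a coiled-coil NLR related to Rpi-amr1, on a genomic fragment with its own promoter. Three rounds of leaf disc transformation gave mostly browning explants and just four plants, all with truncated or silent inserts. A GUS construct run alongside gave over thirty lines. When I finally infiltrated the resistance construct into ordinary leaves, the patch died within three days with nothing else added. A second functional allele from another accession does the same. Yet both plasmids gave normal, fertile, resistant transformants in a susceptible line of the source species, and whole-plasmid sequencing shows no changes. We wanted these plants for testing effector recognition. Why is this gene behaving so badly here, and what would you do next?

Your NLR is most likely activating N. benthamiana's own NRC helpers without any effector, so transformation selected for broken or silent copies. Two alleles killing here while behaving at home fits a mismatch between sensor and helper, though you'll need to confirm it. Recognition of a host protein and excess expression are the other possibilities, but a weaker promoter may not cure a mismatch.

I'd pause transformation and try these infiltrations:

- Compare wild type with nrc2/3/4 knockout plants, since Rpi-amr1 signals through NRC2 or NRC3. Silencing also works. Survival would show helper dependence, though not the trigger.
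- In the knockout, add back benthamiana and source species NRCs individually, with and without effector, including helper-only controls. Start with source NRC2, but check each, as even source helpers can kill without effector. Choose one that stays quiet with your NLR and supports a known sensor and effector pair. Your assay is then NLR, helper and effector together in the knockout, at OD600 0.2, scored at three days.
- Titrate Agrobacterium in wild type from OD600 0.3 down to 0.01, keeping total density constant with empty vector. Score daily for five days, looking for a dose that kills only with effector.
- Include a P-loop mutant, which should be harmless if death requires normal NLR activation.

If the knockout tolerates the gene, you could make stable lines there and supply the compatible helper transiently. Otherwise, try transient assays in tobacco or susceptible potato.

Your quickest route may be the resistant transformants you already have. Infiltrate effectors into those at OD600 0.2 to 0.3, using the untransformed line as the control.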